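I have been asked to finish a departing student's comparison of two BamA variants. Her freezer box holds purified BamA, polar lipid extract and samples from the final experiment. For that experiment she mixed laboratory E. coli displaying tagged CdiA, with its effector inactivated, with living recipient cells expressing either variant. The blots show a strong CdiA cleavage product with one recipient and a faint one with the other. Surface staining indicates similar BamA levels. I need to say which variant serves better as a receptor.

Do I need to worry about lipids? I would if I were rebuilding this in vesicles, because extract that supports BamA's barrel folding can fail to support CdiA cleavage, and I would start with DMPC. But her recipients were living cells with their own outer membranes, so no lipid was ever chosen. I can read the blots normally. I will calculate cleaved/(cleaved + uncleaved), check that cell ratios and mixing times match, and repeat with fresh cultures. The variant that consistently gives more cleavage is the more effective receptor.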